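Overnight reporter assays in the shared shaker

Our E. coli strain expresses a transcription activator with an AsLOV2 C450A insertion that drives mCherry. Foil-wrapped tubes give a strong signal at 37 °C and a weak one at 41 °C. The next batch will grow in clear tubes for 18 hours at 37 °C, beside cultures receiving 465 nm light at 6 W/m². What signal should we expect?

The usual prediction is full signal, because C450A cannot form the flavin photoadduct. However, hours of modest blue light can still switch the domain, even in shaken cultures.

1. Expect low mCherry, provisionally tenfold down or more, because prolonged light and heat both turn such hybrids off.
2. Wrap tubes that must stay active, because the mutation can be trusted only for brief handling light.
3. Compare fluorescence per unit density in wrapped and clear tubes at the same measured temperature, because evidence across different activators is thin.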